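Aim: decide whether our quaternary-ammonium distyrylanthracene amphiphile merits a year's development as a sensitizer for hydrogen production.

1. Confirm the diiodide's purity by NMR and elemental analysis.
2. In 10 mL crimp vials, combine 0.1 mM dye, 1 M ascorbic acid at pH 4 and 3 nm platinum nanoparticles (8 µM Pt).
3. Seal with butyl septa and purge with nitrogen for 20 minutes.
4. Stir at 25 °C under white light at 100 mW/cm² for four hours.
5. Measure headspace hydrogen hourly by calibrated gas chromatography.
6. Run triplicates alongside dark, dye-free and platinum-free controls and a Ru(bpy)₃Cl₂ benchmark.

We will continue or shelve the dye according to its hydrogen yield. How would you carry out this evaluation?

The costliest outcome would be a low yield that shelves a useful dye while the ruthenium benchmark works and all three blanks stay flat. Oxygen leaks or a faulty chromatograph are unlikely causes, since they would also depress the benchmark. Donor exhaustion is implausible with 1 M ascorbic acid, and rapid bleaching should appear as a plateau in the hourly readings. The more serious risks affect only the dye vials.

Chief among them is the dye's physical state. A dissolved distyrylanthracene can twist and shed its excitation as heat, whereas packing restricts that motion and leaves time for electron transfer. Will this doubly charged dye be packed in these vials? High ionic strength might suggest so, but assembly also depends on which anion meets the headgroups. Large, weakly hydrated ions such as iodide pair well with quaternary ammonium groups. Here, just 0.2 mM iodide competes with roughly two thousand times as much well-hydrated ascorbate. The dye could effectively become a soluble ascorbate salt and give almost no hydrogen, while the ruthenium complex, which needs no assembly, works normally.

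That argues for adding iodide. It can adsorb on platinum, but that cost can be checked, and removing it would take away an ion likely to assemble the sensitizer.

I would titrate sodium iodide into the dye in the actual ascorbate medium, up to a few tens of millimolar, until fluorescence rises and levels off and particles are visible by microscopy. Then run the assay at that concentration beside vials without added salt, giving the benchmark both treatments too. Judge the dye on its assembled form.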